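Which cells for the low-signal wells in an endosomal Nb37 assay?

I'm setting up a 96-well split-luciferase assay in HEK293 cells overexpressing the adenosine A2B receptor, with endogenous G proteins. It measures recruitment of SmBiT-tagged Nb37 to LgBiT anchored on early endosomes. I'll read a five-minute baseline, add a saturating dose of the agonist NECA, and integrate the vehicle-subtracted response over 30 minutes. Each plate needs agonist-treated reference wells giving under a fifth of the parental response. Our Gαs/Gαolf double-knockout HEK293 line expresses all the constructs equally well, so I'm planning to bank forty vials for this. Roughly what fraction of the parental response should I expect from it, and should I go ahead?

Equal construct expression removes the worry that the knockout would look quiet merely because it makes less sensor. Vehicle subtraction should handle substrate decay and resting complementation, and deleting Gαolf closes the most obvious route of compensation. If Nb37 reports only Gαs, you should get almost nothing. That selectivity, though, is the premise all forty vials depend on.

Nb37 was raised against Gs and binds the alpha-helical domain, which is displaced when a receptor opens the G protein for nucleotide exchange. Other Gα families share that fold and make the same movement. Their surface sequences differ, which argues for a preference, but a preference need not exclude binding when the nanobody is overexpressed and luciferase complementation helps retain it at the membrane.

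That matters with this receptor. A2B also couples to Gq/11, and overexpression with saturating NECA favours secondary coupling. Your knockout retains those proteins and has lost their main competitor for the receptor. Nor does strong Gs signalling at the cell surface establish which G protein dominates on endosomes. A 30-minute integral could therefore collect substantial Gs-independent recruitment, and even a quarter of the parental response would fail your criterion.

The reference wells only need to be reliably low with agonist present, and blocking the receptor achieves that whichever G protein Nb37 sees. Competition from NECA is manageable because PSB-603 has roughly nanomolar or better affinity, so 1 µM should overcome the usual 10 µM of this much weaker agonist. Endogenous A2A should contribute little beside overexpressed A2B.

I would not bank the knockout for this purpose. My rough forecast is half or more of the parental response, with Nb37 detecting Gq/11 as the main risk. That mechanism is unproven here, and I put the chance of missing your cutoff at about two in three. Use the receptor-expressing parental cells for the reference wells, preincubated with 1 µM PSB-603 and subtracted against antagonist-matched vehicle wells.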